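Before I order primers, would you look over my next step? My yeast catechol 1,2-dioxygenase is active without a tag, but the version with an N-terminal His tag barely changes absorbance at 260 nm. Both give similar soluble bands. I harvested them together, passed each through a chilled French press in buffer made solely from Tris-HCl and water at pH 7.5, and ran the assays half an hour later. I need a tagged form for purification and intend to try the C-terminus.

Go ahead and order them. I would ask for a new lysate first if you had used Roche cOmplete EDTA-free, because it can make a functional yeast dioxygenase look almost dead. Frozen or aged extract would raise a similar concern. Your proteins met only Tris and were measured within half an hour, so the tag is the sensible suspect.

1. Build the C-terminal fusion and express it alongside both existing constructs and an empty vector.
2. Keep your present extraction and timing, and compare soluble expression on a gel.
3. Record initial slopes at 260 nm using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Subtract the vector slope and compare rates at similar amounts of enzyme.
4. If the new fusion works, purify it promptly by metal affinity, desalt it and keep it at 4°C without freezing.

If both fusions are weak, try a cleavable tag or purify the untagged protein by ion exchange. The untagged activity already shows that the gene itself is functional.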